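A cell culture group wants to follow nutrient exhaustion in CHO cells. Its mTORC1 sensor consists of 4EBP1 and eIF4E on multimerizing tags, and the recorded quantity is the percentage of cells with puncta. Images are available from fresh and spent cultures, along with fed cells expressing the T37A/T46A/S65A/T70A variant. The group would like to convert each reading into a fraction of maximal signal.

Puncta arise from binding, which phosphorylation weakens. Removing four sites abolishes regulation only if no others matter. Yet this variant can still gain puncta under mTORC1 inhibition, suggesting that others do. Hence, in fraction = (sample − background)/(maximum − background), using it as the maximum inflates the answer. Its response cannot identify artifacts either.

Obtain the maximum by turning all 4EBP1 serines and threonines into alanines or, with less evidence, replacing the RAIP docking motif with alanines. Because laboratories report differing outcomes, verify in expression-matched CHO cells that your reference scores equally high with and without Torin1.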